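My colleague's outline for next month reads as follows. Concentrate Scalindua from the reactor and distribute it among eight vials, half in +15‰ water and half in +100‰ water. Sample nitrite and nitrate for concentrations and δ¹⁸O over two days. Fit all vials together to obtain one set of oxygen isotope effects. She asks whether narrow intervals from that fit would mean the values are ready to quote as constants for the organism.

They would not, because a joint fit can hide disagreement between waters. In dense Scalindua cultures, heavier water makes the fitted nitrite oxidation effect more negative and the reduction effect more positive, each by several per mil across your span. The calculated nitrate term inherits the oxidation drift.

Use four graded waters in triplicate, sharing each biomass batch. Fit vials individually with an exchange term, then plot against water δ¹⁸O to reveal the drift, which this will not fix. Unless the estimates are precise, concordant and driven by data rather than priors, quote each water's values and carry their range as uncertainty.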